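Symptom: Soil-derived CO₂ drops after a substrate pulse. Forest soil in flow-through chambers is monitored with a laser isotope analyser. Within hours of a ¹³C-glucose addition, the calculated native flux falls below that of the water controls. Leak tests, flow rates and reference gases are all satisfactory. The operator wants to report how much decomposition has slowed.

Possible cause: Microbes may be respiring glucose while degrading organic matter for nitrogen, so the analyser alone cannot establish a slowdown.

Remedy: Run parallel ¹⁵N pool dilution. Mix about 3 mg N/kg of 99 atom% ¹⁵NH₄Cl into matched glucose and control soils. Extract with KCl immediately and at 4 and 24 hours, measuring ammonium-N (M) and its ¹⁵N atom% excess (E). For elapsed time t, gross mineralisation equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). It can climb severalfold while native respiration declines. If the responses oppose each other, record both as decoupled and withhold the slowdown claim.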